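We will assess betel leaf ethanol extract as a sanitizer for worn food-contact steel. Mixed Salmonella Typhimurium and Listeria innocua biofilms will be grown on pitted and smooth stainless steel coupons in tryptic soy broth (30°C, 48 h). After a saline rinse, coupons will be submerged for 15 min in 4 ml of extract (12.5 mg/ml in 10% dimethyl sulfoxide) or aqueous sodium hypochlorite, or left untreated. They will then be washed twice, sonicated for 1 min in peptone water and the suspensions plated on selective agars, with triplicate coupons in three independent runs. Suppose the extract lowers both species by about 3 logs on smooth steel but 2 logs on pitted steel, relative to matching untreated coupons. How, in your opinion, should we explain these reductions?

I first ask what sonicating and plating assumes. It works best on smooth coupons, where cells are exposed and detach about equally well before and after treatment. Pitted steel meets that condition less well, because cells in recesses can escape both sanitizer and sonication. A constant recovery loss cancels against matching untreated coupons, but survivors concentrated deep in pits would be missed disproportionately. That would flatter the extract on pitted steel, so it is unlikely to create the poorer performance there.

Selective agars, in turn, assume healthy cells. Betel phenolics damage membranes, and injured survivors may fail to form colonies. I would allow roughly a few tenths of a log to one log for this, enough to inflate the figures but unlikely to explain them entirely. It should also affect both finishes. A nonselective resuscitation step before a selective overlay would measure it.

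I also wonder about the solvent, since untreated coupons miss the soak. However, 10% dimethyl sulfoxide for 15 minutes should kill very few of either species, and all coupons are washed. It is a poor explanation for a 99% loss, though a vehicle soak would confirm that.

I would therefore attribute the reductions mainly to the extract, probably through phenolic membrane damage with some detachment, which these counts cannot separate. Pits most likely shelter cells and matrix from the extract and washing, leaving about tenfold greater fractional survival. I would report 3 and 2 log reductions in recoverable, culturable cells, recognising that worn steel may retain more survivors than the plates show.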